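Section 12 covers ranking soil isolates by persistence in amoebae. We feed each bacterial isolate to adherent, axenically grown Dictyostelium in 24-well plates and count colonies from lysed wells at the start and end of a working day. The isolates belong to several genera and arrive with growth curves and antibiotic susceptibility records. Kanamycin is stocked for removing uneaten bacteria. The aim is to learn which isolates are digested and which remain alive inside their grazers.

Most people would first clear the uneaten bacteria with a strong dose and then leave a little kanamycin in the wells. Avoid that second step. These amoebae continually drink their medium, and ingested aminoglycoside may act on the bacteria within them. Your ranking could then reflect drug sensitivity. The problem is known from macrophages, and its size in amoebae needs checking.

1. Run killing curves in the assay medium. Select the lowest dose that eliminates every isolate within two hours, because survivors would regrow later.
2. Feed about one bacterium per amoeba for an hour, and plate the inoculum to establish the input.
3. Wash three times and apply the selected dose for two hours. Keeping exposure short limits drug uptake.
4. Wash three times with 1 ml of drug-free medium at the amoebae's growth temperature to remove residual kanamycin. Lyse and plate the starting wells.
5. **Incubate the remaining wells in 500 µl of medium with no antibiotics.** Omit the streptomycin used for routine culture too. Even a dose that barely kills in medium cannot be assumed harmless inside cells.
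6. Plate supernatants after washing, during incubation and before harvest. With a 30-minute doubling time, one stray bacterium could become roughly 16,000 in seven hours.
7. At about ten hours, check for cell loss, which would mimic digestion. Then wash, lyse and plate.
8. Report percentage uptake as 100 × starting count / inoculum count, and persistence as final count / starting count. This separates being eaten from surviving.
9. Accept a run only if supernatant counts per well are small relative to lysate counts. Otherwise, improve the kill and washes, exchange the medium periodically, or harvest sooner.

Where continuous kanamycin proves unavoidable, use the lowest effective dose with matched drug-free wells. Do not trust a ranking that follows susceptibility and disappears without the drug.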